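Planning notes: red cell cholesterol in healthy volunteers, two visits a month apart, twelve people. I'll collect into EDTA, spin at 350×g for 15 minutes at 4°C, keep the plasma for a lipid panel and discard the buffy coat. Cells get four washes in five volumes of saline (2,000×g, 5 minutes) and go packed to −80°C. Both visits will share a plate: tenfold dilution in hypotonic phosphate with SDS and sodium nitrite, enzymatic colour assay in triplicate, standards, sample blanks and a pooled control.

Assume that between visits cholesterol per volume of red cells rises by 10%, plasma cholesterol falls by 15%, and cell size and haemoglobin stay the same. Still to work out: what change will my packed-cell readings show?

Your standards and pooled control would look fine even if the pellets contained plasma, so I would check carryover first, particularly as plasma cholesterol moves the opposite way. To cancel a 10% rise with a 15% fall, plasma would have to supply 40% of the baseline signal, and even trimming the rise to 9% takes about 4%. Plasma and packed cells have cholesterol concentrations of the same order, and each wash dilutes the remaining plasma at least about sixfold. Four washes give over a thousandfold dilution, leaving roughly 0.1% of the signal or less. The fluid trapped in your final pellet is effectively saline.

That saline could matter if packing differed between visits, which the plate controls would also miss. However, with unchanged cell size and the same spin, it should occupy a similar fraction each time and cancel from the ratio. Hiding the rise would require second-visit pellets to be consistently about 9% more dilute, which is unlikely with consistent supernatant removal.

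Haemoglobin can also interfere with a peroxidase colour assay. Your sample blanks subtract its absorbance, nitrite converts it to a consistent oxidised form, and its concentration is unchanged. Any remaining proportional effect cancels, while a small fixed offset would barely alter the percentage.

You should see packed-cell cholesterol rise by about 10%, with some scatter from pipetting viscous cells. The 15% fall will appear in the plasma panel and will not appreciably pull down your red cell readings.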